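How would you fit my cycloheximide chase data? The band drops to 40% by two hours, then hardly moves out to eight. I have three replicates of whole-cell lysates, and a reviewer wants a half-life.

I'd fit a one-phase decay with a plateau, Y = P + (100 − P) × exp(−kt), because forcing the curve to zero would give a misleading half-life. Normalize each band to total protein, then to its own time zero. Fit each replicate separately without log transformation, and report the mean and SD of the plateau and half-life, ln(2)/k.

That half-life describes only the degradable pool, so write something like "About 60% of the protein decayed with a half-life of X minutes, while the remainder persisted through eight hours." You can also give the interpolated time to 50% remaining, labelled separately. A two-phase fit is only worthwhile if the tail clearly declines.

The fit needs two or three points on the falling part. If two hours is your first sample, you can only say that half the protein is gone within two hours. In that case, repeat at 0, 15, 30, 60, 90, 120, 240 and 480 minutes.

Before calling the plateau a stable pool, check background subtraction and linearity with a dilution series, and exclude a comigrating band using a knockout or untransfected lysate. Cycloheximide can also stall degradation by depleting short-lived factors, so if the plateau matters to your conclusions, confirm it by pulse-chase.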